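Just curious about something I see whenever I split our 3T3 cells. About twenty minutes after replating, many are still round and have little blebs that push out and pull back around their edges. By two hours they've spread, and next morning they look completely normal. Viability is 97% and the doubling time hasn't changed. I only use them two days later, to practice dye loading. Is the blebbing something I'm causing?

Only in the sense that you're splitting them, and nothing is wrong. Blebbing is a normal part of reattachment. A rounded cell has a contractile actin cortex and spare membrane, so internal pressure pushes out little blisters, which retract as actin reassembles beneath them. This fades as the cell grips the dish and spreads.

Dying cells also bleb, but they go on to shrink, fragment or detach. Yours spread within two hours, are 97% viable and grow at their usual rate, so carry on as you are. It won't affect dye loading two days later.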